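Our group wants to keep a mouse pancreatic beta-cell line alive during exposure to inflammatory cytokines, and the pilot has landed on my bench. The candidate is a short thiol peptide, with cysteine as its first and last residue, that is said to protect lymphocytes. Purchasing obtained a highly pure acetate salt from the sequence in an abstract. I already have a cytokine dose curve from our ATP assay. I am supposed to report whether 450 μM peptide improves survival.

An abstract is a risky thing to order from, because it may omit the end groups. Those matter most here: a terminal-cysteine peptide that protects when acetylated and amidated can badly damage cells with its ends left free. Neither high purity nor an acetate counterion answers that concern. I will work in this order.

1. I will establish what we bought by reading the certificate against the full methods. Ac- and -NH2 are what I want. H- and -OH would mean reordering both peptide and controls with caps, and expecting the present batch to lower viability at 450 μM.

2. I will find what beta cells tolerate without cytokines, covering about 10 to 600 μM in the pilot's medium, at its density and for its full duration. My calculation is 100 × (treated − blank)/(untreated − blank), with a cutoff near 90%. The harm from free ends has not been properly quantified, so I will plate both versions if I have them. Should either prove toxic, catalase wells will test whether peroxide contributes.

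3. I will reduce the capped material, since oxidation can cost much of the protection. That takes dithiothreitol, at least equimolar with disulfide, for 30 minutes at 37°C. I will adjust the amount using Ellman's reagent, discounting the reductant's own color, and match what carries over in all controls.

4. I will deliver tolerated doses together with the cytokines. A capped analog with serines replacing the cysteines will show whether thiols are needed. Healthy cells in those wells say nothing about the candidate's safety.

5. I will pair ATP with a dye-exclusion reading, because intact membranes alone might reflect delayed death.

My report will cover this linear peptide in these cells. The lymphocyte dose may not transfer, and I cannot extend the toxicity warning to cyclic versions, internal-only cysteines or full proteins.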